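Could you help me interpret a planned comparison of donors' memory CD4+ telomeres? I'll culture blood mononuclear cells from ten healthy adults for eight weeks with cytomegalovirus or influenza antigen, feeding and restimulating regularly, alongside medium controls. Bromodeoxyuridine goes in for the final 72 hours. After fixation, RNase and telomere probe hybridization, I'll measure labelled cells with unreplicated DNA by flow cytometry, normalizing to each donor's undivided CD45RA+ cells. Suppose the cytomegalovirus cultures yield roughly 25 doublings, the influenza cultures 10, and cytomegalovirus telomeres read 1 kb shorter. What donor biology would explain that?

My first thought is that cytomegalovirus persists and repeatedly stimulates memory cells, which could shorten their telomeres in the donor. But I would be measuring descendants eight weeks later, and the two cultures differ by 15 doublings as well as by specificity.

How much could that contribute? At roughly 50 to 100 base pairs lost per doubling, I get 0.75 to 1.5 kb, which brackets the whole difference. Telomerase could reduce the loss, but its induction weakens with repeated stimulation, so I can't assume protection for eight weeks. Only about 67 base pairs per extra doubling would explain everything.

Would normalization cancel this? The undivided CD45RA+ cells correct for donor baseline and staining, but they haven't undergone the expansion, and neither have the medium controls. Bromodeoxyuridine identifies cells dividing in the last 72 hours without counting earlier divisions. I also wonder about clonal selection, since eight weeks is ample for a few clones to dominate, leaving either culture unrepresentative of its starting population. That could shift the difference in either direction.

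I therefore wouldn't attribute this result to donor biology. The likeliest reading is that the extra expansion in culture produced much or all of the 1 kb gap, although a pre-existing difference remains possible. To test for one, I would measure antigen-specific cells isolated directly with class II tetramers, or by activation markers after overnight stimulation. If cell numbers are too low, I would culture for about a week and compare cells matched for division number with a tracking dye.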